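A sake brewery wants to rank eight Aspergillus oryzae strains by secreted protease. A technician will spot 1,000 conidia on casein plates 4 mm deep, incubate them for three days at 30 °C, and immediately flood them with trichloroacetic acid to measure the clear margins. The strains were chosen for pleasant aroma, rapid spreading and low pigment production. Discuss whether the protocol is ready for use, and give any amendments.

Model answer. The margin has two boundaries, and both travel outward during the assay. Only the outer one reports the activity of interest. Wherever an inner boundary advances for an unrelated reason, it subtracts from the measurement, and can cancel it altogether.

Protease sets the outer boundary here, and hyphal growth sets the inner one. Since these strains spread rapidly, their margins will tend to understate secretion, probably most severely in the fastest. The brewery could rank an excellent producer last.

The protocol therefore needs amending to stop A. oryzae growing over its halo as it forms. Shortening the incubation alone may leave too little enzyme to detect. Instead, growth and halo development should be separated by chilling, which arrests this mould but allows slow proteolysis to continue.

After the three days at 30 °C, the technician should mark and photograph each colony, then keep all replicate plates at 4 °C for seven days without letting them dry. Pilot plates should confirm that these strains stay at their marks. Flooding with 0.4 M trichloroacetic acid ends the assay, so it must wait until day ten. The technician should then report colony diameter C, outer clearing diameter H and halo width, (H − C)/2, and verify important differences with culture supernatants.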